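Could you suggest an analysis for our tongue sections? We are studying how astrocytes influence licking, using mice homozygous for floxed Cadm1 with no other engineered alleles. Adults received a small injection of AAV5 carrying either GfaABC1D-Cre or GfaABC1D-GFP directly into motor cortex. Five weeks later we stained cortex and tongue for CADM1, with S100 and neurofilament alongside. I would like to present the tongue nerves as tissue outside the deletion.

That is a reasonable use of them. Tongue nerves become a doubtful control when Cre comes from a body-wide transgene such as Aldh1l1-CreERT2, which can act in Schwann cells as well as astrocytes. Your only source of Cre is a small cortical injection, which is not expected to reach glia in the tongue. A standard comparison will do.

1. Map the injection site and confirm CADM1 loss there, checking which cortical cells received Cre.
2. Code the tongue slides and image both groups with the same settings.
3. Select bundles in the neurofilament channel, then measure CADM1 above background in their S100-positive portions.
4. Average the bundles for each animal, and report the difference between the Cre and GFP groups with its confidence interval.

Expect similar tongue staining in the two groups. You can describe those nerves as lying outside the targeted region without breeding any additional lines, and interpret the licking data in terms of the cortical manipulation.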